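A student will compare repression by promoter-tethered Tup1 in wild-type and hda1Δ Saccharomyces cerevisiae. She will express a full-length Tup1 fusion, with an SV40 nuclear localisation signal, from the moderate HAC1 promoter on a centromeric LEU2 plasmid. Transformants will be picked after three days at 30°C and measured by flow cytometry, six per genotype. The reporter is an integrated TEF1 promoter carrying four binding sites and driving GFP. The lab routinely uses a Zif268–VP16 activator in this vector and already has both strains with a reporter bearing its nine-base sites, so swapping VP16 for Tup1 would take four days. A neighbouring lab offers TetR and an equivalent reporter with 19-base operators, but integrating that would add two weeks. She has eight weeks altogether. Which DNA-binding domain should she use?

Zif268 is tempting, since your strains exist and the vector works. The nuclear localisation signal and moderate promoter make delivery or gross overexpression unlikely obstacles, and any effect of extra Tup1 itself would apply to either domain. Deleting HDA1 could change basal TEF1 output, but normalising within each genotype handles that with either reporter.

What your experience with Zif268–VP16 doesn't establish is that a repressor is harmless at the same genomic sites. A nine-base sequence occurs by chance about ninety times across both strands of a 12 Mb genome if bases are equally frequent. This GC-rich site will be rarer, but near matches also bind. Cells may tolerate activating a nearby gene yet suffer when Tup1 represses it. If so, three days of colony growth could favour transformants with low expression or a damaged fusion. And if losing Hda1 relieves that burden, the two genotypes would undergo different selection before she measured anything. Six healthy colonies of each could then give a tidy but misleading difference. That is only a risk, but it bears directly on her comparison.

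She could check colony numbers and sizes against empty vector, although that might miss milder selection. TetR's 19-base operator makes chance binding much less likely. Standard TetR also releases DNA in doxycycline, so she can compare tethered and untethered Tup1 in the same transformant, rather than assume that the clones are otherwise equivalent. Two extra weeks still leave her more than five after cloning, for an assay that takes about a week.

I would use TetR. I am fairly confident that it is the better use of her time, even though Zif268 might work. Have her select transformants on doxycycline, then grow each with and without it long enough for GFP to settle, and compare fold repression between genotypes.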